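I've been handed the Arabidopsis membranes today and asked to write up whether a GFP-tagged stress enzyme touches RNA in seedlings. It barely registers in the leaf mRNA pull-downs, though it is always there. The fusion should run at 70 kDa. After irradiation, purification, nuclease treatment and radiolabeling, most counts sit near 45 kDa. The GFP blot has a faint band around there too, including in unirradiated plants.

I shouldn't dismiss those counts, since a minor form could be doing the binding. I'll overlay both images from one membrane, check untagged and no-UV lanes, and divide each band's net counts by its own unsaturated GFP signal. But this species runs fast, and seeing it without UV doesn't put it in living seedlings. It could be clipped after grinding. Before writing "subpopulation," I need to see whether it builds up in incubated extract or drops with protease inhibitors. Either way, the full-length protein might bind RNA that labels badly.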